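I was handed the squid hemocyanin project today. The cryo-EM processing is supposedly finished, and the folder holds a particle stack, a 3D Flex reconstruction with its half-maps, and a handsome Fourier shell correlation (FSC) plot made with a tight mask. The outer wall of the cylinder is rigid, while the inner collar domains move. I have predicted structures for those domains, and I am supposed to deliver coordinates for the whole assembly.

These half-maps came from two sets of particles passed through a single learned model of the motion. That model could have put the same noise into both. If it landed mainly in the solvent, the plot I inherited would look fine anyway, and noise substitution would only address the mask's own effects.

First I need a control, so I'll run a gold-standard focused refinement on this stack. Then I'll take the unfiltered halves from each reconstruction and calculate Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) shell by shell, with F₁ and F₂ being their Fourier coefficients. Each pair gets one pass with no mask and another with the same tight mask.

What matters most is the far end of the unmasked curve, up to Nyquist. It ought to sit around zero. If it plateaus, bulges or rises only for Flex, I'll suspect overfitting and write down where that begins. If my control does it too, I'll hunt for something shared, starting with duplicate picks. Next I'll compare local resolution and density across the maps, taking the wall and each collar domain separately.

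With a quiet curve and better density, I can refine into Flex as far as its local resolution allows, remembering that it could still be biased.

With a suspicious curve, I give up all Flex detail from the onset onward, however good the masked number is. I can still use it for collar domains resolved much more coarsely than that. I'll low-pass it to their local resolution or a touch coarser, fit the predictions with distance restraints, and make no claims about side chains. Then wall and collar get refined together against my conventional map, with reference restraints holding the domains in shape.

To finish, I'll see whether the helices sit in the filtered density and run a model-map FSC against the conventional map. My write-up will show the curves with and without masking and say which map each region rests on.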